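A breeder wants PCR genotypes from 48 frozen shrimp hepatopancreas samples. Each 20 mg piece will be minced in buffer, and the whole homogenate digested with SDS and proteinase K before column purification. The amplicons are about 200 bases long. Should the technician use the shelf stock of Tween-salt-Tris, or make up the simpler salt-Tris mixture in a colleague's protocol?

Fragile material is being given an additional disruptive treatment, and processing beyond need often consumes the product. Indeed, thawing alone frees the nuclei of this tissue, and Tween-20 can wreck them, probably because they lie unprotected. Anyone needing them whole should omit it, mince and pipette for two minutes, and strain at 40 and 20 µm.

That damage matters only if intact nuclei must be recovered. Here nothing is discarded before digestion, which dissolves every nucleus anyway. DNA from a broken nucleus enters the same tube and carries the same alleles. Use the shelf stock, digest the entire homogenate, and purify and amplify as usual.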